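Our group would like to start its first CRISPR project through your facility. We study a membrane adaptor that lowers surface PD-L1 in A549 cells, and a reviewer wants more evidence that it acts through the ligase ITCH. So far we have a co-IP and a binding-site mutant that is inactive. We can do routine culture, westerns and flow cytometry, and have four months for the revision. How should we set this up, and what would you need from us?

I would knock out ITCH in A549 pools using Cas9 ribonucleoproteins, then ask whether your adaptor still lowers surface PD-L1. Losing the effect and restoring it with wild-type but not catalytically dead ITCH would answer the reviewer directly. Pools are quicker than clones and avoid clonal differences in PD-L1.

We would test three guides against early shared coding exons and keep the best two as independent pools, alongside an AAVS1 cutting control. A reasonable start is 40 pmol Cas9 and 100 pmol synthetic guide per 200,000 cells in a 20 µL nucleofection. Check by amplicon sequencing and western after about a week, aiming for at least 80% protein loss.

In each pool, compare empty vector, wild-type adaptor and your binding mutant by flow in three independent experiments. If basal PD-L1 is low, try 10 ng/mL interferon gamma for 24 hours, and detach cells gently to preserve staining. ITCH loss may raise PD-L1 by itself, so report both raw fluorescence and the adaptor's effect relative to each pool's vector control. Then rescue with modest expression of guide-resistant ITCH or its catalytic mutant, C830A in the commonly used isoform.

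Allow three weeks for design and reagents, three for editing and validation, and six for flow and rescue, leaving about a month spare. Order the rescue constructs with the guides, since they are often the slow step. If editing is incomplete, we can repeat the nucleofection or isolate several clones. If the effect survives a clean knockout, test the related ligases WWP1, WWP2 and NEDD4L, which can recognise the same motifs. ITCH siRNA is worth running now for an early indication and as a fallback.

From you, we would need two vials of low-passage, authenticated, mycoplasma-free A549 cells, your constructs and maps, an ITCH antibody, your flow protocol with example data, and the reviewer's exact wording. Please also tell us which selection markers and fluorescent proteins your cells already carry.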